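When does altering a cell become destroying it? Removing an inhibitory receptor subunit from adult mouse hypothalamic neurons first makes them more excitable. Over weeks it can kill them, probably through overexcitation, so later obesity may be credited to signalling when it reflects missing tissue. Any sustained manipulation can outlast the tolerance of its target.

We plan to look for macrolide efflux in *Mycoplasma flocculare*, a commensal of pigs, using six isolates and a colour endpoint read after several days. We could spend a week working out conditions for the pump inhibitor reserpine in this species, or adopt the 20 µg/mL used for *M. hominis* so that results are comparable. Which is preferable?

Continuous exposure again leaves room for general injury to pose as a selective effect. Reserpine matches the deletion, the bacteria match the neurons, and a lowered minimum inhibitory concentration (MIC) is as ambiguous as the obesity. Checking survival would be insufficient here, however, because merely slowing growth could inflate apparent efflux.

Spend the week. In the close relative *M. hyopneumoniae*, 20 µg/mL is itself inhibitory, while 5 µg/mL permits normal growth in tested strains and MIC drops of up to several hundredfold. Whether *M. flocculare* is equally sensitive needs checking.

1. Prepare antibiotic-free cultures with 0, 5, 10 and 20 µg/mL reserpine, keeping solvent constant.
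2. Keep the highest dose that causes no colour delay, testing below 5 µg/mL if necessary.
3. Verify that daily colony counts track the control throughout the intended incubation.
4. Compare MICs at that dose.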